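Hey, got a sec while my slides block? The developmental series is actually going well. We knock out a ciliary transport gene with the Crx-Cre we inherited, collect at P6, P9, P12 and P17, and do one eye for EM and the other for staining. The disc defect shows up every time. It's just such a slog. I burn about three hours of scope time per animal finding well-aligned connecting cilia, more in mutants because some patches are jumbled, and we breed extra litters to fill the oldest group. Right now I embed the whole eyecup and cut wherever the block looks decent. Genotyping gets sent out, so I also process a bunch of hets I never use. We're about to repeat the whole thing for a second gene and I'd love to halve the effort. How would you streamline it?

I'd genotype before embedding and cut oriented blocks from one fixed region, but first find out which Crx-Cre you inherited. The 12-kb promoter line also deletes in the RPE and parts of the brain. If those tissues need your gene, you can get retinal whorls and sickly pups, which could explain both the jumbled patches and the extra litters.

Check your existing slides and records. Disordered outer segments fit a transport defect, but nuclear layer whorls at P6 or P9, runts, bad teeth or mutants missing by P17 point toward the driver. That isn't proof, so cross it to a tdTomato reporter and look for labeled RPE. Also examine Cre-only animals, test for rd8, and score the patches separately.

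If it's the 12-kb line or the RPE is labeled, use the 219-kb BAC-Crx-Cre for the second gene and confirm the first disc defect in a small cohort with it. It spares the RPE and acts early, whereas rod-specific iCre75 is too late for the first discs. Otherwise, keep your driver so the two genes compare directly.

Then, to cut the workload:

1. Tattoo and biopsy pups at P2 or P3, then use HotSHOT lysis and same-day PCR. Alternatively, hold fixed eyes in buffer at 4°C until the outside results arrive.

2. If they're healthy and fertile, cross Cre-positive flox/flox mice to flox/flox mates, giving half mutants, half controls and no hets. Include a deleted-allele PCR to catch germline recombination.

3. Mark the dorsal side before enucleation. After fixation, cut a roughly 1 by 2 mm strip running dorsally from the optic nerve, with RPE attached, and flat-embed it. Always sample at the same distance from the nerve, because central retina matures first.

4. Check 0.5 micron toluidine blue sections, adjusting the block angle until inner segments run lengthwise, then trim and cut thins. This should be your biggest saving in scope time.

5. Map each grid at low magnification and stop at a preset quota, say 15 to 20 cilia in each of three or four animals per group. Automated montages, if available, let you search at your desk.

6. For the second gene, stain all four ages but start EM with P9 and P12. Bank the other eyes in resin in case the timing differs.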